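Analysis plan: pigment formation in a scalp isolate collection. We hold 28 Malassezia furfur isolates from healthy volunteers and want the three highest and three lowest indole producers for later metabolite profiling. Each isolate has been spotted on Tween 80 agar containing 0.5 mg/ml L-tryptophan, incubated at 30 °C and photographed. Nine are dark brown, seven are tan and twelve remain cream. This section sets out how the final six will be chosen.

Browning reflects the strain and its supply of carbon, inorganic sulfur and nitrogen. At this tryptophan dose, Tween 80 agar can leave a capable producer pale, so choosing three cream isolates could fill our low group with good producers. We will therefore rescreen all 28.

1. We will use peptone-free mDixon, containing 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. We will add no peptone or ammonium, and uninoculated plates will supply the background colour.

2. Isolates will grow at 30 °C with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan. Using photographs from days 4 and 8, we will score colonies and surrounding agar against each isolate's tryptophan-free control, ranking at a dose and time before colour saturates.

3. Pale isolates will be retested for about ten days on a second base, containing 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar per litre. Any that brown will be classed as medium-dependent and excluded from the low group.

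4. Shortlisted isolates will be followed in broth for a week. We will correct for growth by dividing the blank-corrected OD400 of cell-free supernatant by the culture's OD600.

5. We will compare cultures with and without tryptophan by LC-MS, since pale cells can still make indoles. A low producer must grow comparably, stay pale on both bases and be low in our target compounds.

The evidence behind this choice of media is limited, and neither base is proven better than the other. We will report how many of our isolates change category from the original plates. The ranking will describe production in culture and may not hold on skin.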